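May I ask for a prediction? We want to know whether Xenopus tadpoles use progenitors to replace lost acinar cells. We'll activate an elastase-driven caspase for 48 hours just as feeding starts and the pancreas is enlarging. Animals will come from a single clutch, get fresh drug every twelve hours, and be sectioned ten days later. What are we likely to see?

Drug decay in the bath would be most people's first thought, but your frequent changes address that.

What catches my eye is that you are targeting cells by a mature trait while more are still acquiring it. Latecomers tend to be overlooked in such a population. In recently injured mouse hearts, a reporter for fibroblast activation misses most activated cells, probably because it comes on late.

If your caspase likewise appears in some cells only after washout, you may see brisk regrowth from survivors and wrongly decide that progenitors contribute little. That needs checking in frogs, but zebrafish give grounds for suspicion. Their acinar tissue expresses elastase strongly at 5–7 days post fertilization while still multiplying rapidly, and ablation then leaves about 6%. Waiting until days 7–9 gives virtually complete loss and a delayed recovery, apparently from progenitors.

So choose your stage by when developmental proliferation declines. Map that with 48-hour EdU exposures in untreated tadpoles, then try ablating before and after the decline. Add collections two and four days after washout, and proceed with a schedule that leaves almost no acinar cells, dividing or otherwise.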